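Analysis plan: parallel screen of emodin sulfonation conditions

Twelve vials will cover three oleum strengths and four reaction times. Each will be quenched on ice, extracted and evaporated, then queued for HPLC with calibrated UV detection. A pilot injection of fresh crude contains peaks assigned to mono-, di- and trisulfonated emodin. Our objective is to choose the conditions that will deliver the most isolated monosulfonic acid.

The primary response will be monosulfonic acid yield after a deliberate hold. Each unneutralized residue will be stirred in acetonitrile/hexane at room temperature, where the di- and trisulfonated forms, whatever the isomer, converge on one monosulfonic acid in roughly three hours. Ranking fresh crudes would penalize useful conditions and confound chemistry with queue position.

We will inject at zero, one and three hours, summing both layers and any solid against an internal standard. Because residual acid and water may affect the rate, each vial will be scored and purified only after its polysulfonated peaks disappear.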